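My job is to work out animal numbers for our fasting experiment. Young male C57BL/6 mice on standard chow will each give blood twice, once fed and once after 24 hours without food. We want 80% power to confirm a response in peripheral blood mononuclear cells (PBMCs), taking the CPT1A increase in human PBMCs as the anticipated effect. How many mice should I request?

The effect going into this calculation belongs to another species. Power calculations take for granted that the effect exists, yet a marker needn't keep its size, or even its sign, in a new organism. Replication can't recover a change that isn't there.

If I size the cohort on human CPT1A, I could get a convincing negative from mice whose cells responded perfectly well. In mouse PBMCs at 24 hours, Cpt1a and Slc25a20 can show no clear rise, while Plin2, another PPARα target, goes down. No one has established why, and labs' results differ, so I need local data.

I'll make the endpoint repression of the SREBP-1 pathway, meaning lower Srebf1, Insig1 and Scd1. Since I know only the expected directions, I'll request a pilot first. We'll bleed fed mice two hours after lights-on, then again at that hour about a week later, after the fast. I'll check that all three genes fall across the group, remembering that animals starting low tend to fall less. The mean and spread of those paired ΔCt differences will set the final number.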